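Force-field benchmarks are meant to identify which model of atomic forces best reproduces real proteins. Simulate one protein often enough and a clear winner may emerge, only to lose on the next protein. The difficulty is a general one: error bars cover only those things that were allowed to differ between repeats.

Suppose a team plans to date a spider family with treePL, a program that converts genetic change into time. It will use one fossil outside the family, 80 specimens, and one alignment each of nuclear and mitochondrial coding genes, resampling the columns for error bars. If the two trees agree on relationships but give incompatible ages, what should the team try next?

Each alignment is like that lone protein. Resampling it never revisits how sequences were assembled, lined up or discarded, so both error bars may be too tight. The team could end up seeking a biological explanation for a product of its software.

In plants, such processing can shift ages by a third or more without redrawing the main branches. Spiders may behave similarly, and re-dating would tell. For each genome, try two alignment methods, one respecting the three-letter genetic code, and three cutoffs for specimen completeness. Keep the fossil and the specimens defining the key splits, recalculate branch lengths and retune the rate smoothing. Then publish each genome's range of ages, and see whether the conflict survives.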